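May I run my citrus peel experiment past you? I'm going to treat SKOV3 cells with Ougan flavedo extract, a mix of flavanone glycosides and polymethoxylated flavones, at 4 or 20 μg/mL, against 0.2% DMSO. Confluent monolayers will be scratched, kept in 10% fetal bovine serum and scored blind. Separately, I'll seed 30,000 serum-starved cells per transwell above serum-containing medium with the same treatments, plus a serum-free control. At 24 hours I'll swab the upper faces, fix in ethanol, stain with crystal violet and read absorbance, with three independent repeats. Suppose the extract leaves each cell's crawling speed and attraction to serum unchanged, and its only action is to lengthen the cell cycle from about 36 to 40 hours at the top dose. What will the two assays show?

Both assays depend on cell number as well as movement, so slower proliferation could in principle resemble reduced motility. Over 24 hours, a 36-hour cycle multiplies cell number by about 1.59, while a 40-hour cycle multiplies it by about 1.52. The top dose therefore leaves only about 4.5% fewer cells. Producing a 30% deficit through growth alone would require a cycle of roughly 160 hours, and killing is excluded by the stated assumption.

In the transwell, 30,000 cells would become at most roughly 47,600 in the control and 45,500 at the top dose. With the same fraction crossing, crystal violet absorbance should differ by around 4–5%, and probably less because serum starvation delays division. The serum gradient will weaken over 24 hours, but equally in both groups, so it creates no treatment difference.

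In the scratch, 10% serum permits proliferation, but closure over one day comes largely from crawling and spreading at the edges, and confluence restrains division further back. Even if closure scaled directly with cell number, a control closing 60% of the gap would compare with about 57% at the top dose. The actual difference should be smaller. A narrow scratch could close completely by 24 hours, making an earlier image useful, although there is almost no difference here for that ceiling to conceal.

Both assays should therefore look essentially like the DMSO control. At 20 μg/mL, scratch closure may lag by a percentage point or two and transwell absorbance may be a few percent lower, probably unresolved with three repeats. At 4 μg/mL, no detectable change is expected. The serum-free control should show much less crossing than the serum-attracted groups. This degree of cell-cycle slowing is too small to masquerade as substantial inhibition of migration.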